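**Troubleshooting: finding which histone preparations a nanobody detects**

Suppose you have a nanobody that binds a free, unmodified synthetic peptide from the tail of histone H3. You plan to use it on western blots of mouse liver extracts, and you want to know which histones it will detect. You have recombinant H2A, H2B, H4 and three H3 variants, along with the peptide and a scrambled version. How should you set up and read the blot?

Run the purified histones one per lane and read each lane in the usual way.

That layout can fail when an antibody needs two partners. The nanobody chromatibody, for example, gives a histone-sized band on a denaturing western, yet it binds the H2A–H2B heterodimer and neither histone alone. Your nanobody binds a free peptide, so its epitope needs no second polypeptide. Mixed lanes and overlays are unnecessary here.

1. Compare the peptide with the sequence of each histone, and note which proteins contain it exactly or nearly.
2. Load matched amounts of the six histones in separate lanes of a 15% SDS gel. About 0.5 µg each is a reasonable start. Add a size marker and a lane of liver extract.
3. Transfer to a membrane with 0.2 µm pores, which retains small proteins well. Use a reversible total protein stain to check that every histone has transferred.
4. Block, incubate with the nanobody, wash, and apply the detection reagent for its tag. Image without saturating the bands.
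5. Process a duplicate without the nanobody, so that you can recognize any signal from the detection reagent itself.
6. Probe two more duplicates with nanobody preincubated with an excess of either the tail peptide or the scrambled version. The tail peptide should suppress specific bands, and the scrambled one should leave them intact.

If a histone containing the sequence is blank, check its transfer and make sure its tail is intact, since histone tails are easily clipped by proteases. If the recombinant proteins react but the extract is weak, check loading first, and then consider modifications within the epitope.

Report each histone that gives a band specifically blocked by the tail peptide as recognized, and go ahead with the liver blots.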